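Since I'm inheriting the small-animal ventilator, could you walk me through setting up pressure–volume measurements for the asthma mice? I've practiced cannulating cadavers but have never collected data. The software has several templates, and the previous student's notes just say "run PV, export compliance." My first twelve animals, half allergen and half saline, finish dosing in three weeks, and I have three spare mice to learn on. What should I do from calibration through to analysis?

Assuming it's a flexiVent, set up two mouse loops: the stepwise partial loop (usually PVs-P) from 3 to 30 cmH2O, and the full-range loop from degassed lungs. Make full-range compliance (C) your primary outcome. After dust mite it can fall by a third while partial loops and oscillometry barely change, probably because degassing equalizes starting volumes. That is less certain beyond dust mite in female BALB/c, so treat these twelve as a pilot. Check now that you have the hardware, oxygen and approval for degassing.

Open one of the student's old files if you can, since "compliance" could mean C, quasi-static Cst from the partial loop or dynamic Crs from the single-frequency measurement.

Each day, check the pressure calibration against a manometer, then run the open and closed tube calibrations before each mouse with the actual cannula, usually 18 gauge metal. Enter the weight and set 10 mL/kg, 150 breaths/min and PEEP 3 cmH2O.

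Anesthetize according to your approved protocol, typically ketamine/xylazine at 100/10 mg/kg, and tie in the cannula once the toe pinch response is gone. Breathing efforts ruin loops, so you may need an approved paralytic, given only after surgical anesthesia and ventilation are established, with heart rate monitoring. Give two deep inflations to 30 cmH2O, then run the single-frequency, broadband and partial PV measurements three times, about 30 seconds apart.

Inspect each loop while the mouse is still connected. Failure to hold pressure suggests a leak, so retie. Sudden pressure dips are breathing efforts, and unusually small volumes suggest mucus or a cannula pushed into one bronchus. Aim for repeats within about 5% and fits of at least 0.95.

Degas last, since it is terminal. Under deep anesthesia, ventilate with pure oxygen for about five minutes and occlude for five, then inflate slowly to 40 cmH2O and deflate to −10.

Use one spare next week to learn the sequence and the other two as full rehearsals. Measure the study mice 24 hours after their last dose, alternating groups. At 45 to 55 minutes each, two balanced days are easier if you can stagger dosing.

Export C (the deflation slope at about 3 to 7 cmH2O), total lung capacity, residual volume, Cst, A (an estimate of inspiratory capacity), K (curve shape), loop area and the raw curves. Average to one value per mouse and compare with Welch's t test. Healthy adults give a Cst of roughly 0.06 to 0.10 mL/cmH2O, but a normal Cst doesn't exclude a low C, so always name the maneuver. Collect lavage to confirm inflammation. If you're approved and equipped for methacholine, use a later cohort, since lingering constriction could distort C.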